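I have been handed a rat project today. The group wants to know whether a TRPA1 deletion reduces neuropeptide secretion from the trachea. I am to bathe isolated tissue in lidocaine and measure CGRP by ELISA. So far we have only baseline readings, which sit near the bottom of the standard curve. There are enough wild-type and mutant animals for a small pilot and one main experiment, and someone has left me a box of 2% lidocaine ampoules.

Most people would use the ampoules neat for a bigger signal, but that is about 74 mM. In mouse sciatic nerve, just 30 mM hides knockouts, because normal release declines and channel-independent release, partly driven by internal calcium, emerges. At 10 mM, deleting TRPA1 or TRPV1 removes nearly everything. I cannot assume those concentrations transfer to rat trachea. I will pilot around 10 mM, measuring release above baseline with and without both channels blocked, and in calcium-free buffer. I will choose the concentration where release depends most on the channels, even if another gives more CGRP.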